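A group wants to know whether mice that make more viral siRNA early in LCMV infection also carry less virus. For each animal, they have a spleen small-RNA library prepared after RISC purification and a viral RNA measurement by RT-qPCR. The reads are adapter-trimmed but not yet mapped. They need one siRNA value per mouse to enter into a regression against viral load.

Separate out the reads that begin at a segment terminus with a non-templated 5′ G before counting anything as siRNA. The reason lies in the two sources that feed these libraries.

Dicer cuts double-stranded RNA into products of about 22 nt on both strands, and its likely products concentrate near the termini. Viral 5′ ends, probably those of mRNAs, also yield an abundant 20-nt species comprising an extra G and 19 templated bases. It appears largely Dicer-independent, survives RISC purification, and has longer relatives. The 21–23-nt total is therefore T = U + F, where F counts terminal reads with the extra G and U counts the rest. Regressing on T could partly compare viral transcription with viral load. Masking the termini would remove F but also sacrifice likely siRNAs in U.

Since the G distinguishes the classes, alignment must preserve it. Map 18–32-nt reads to host plus complete viral segments using STAR in local mode, with at least 16 matched bases, a mismatch fraction of at most 0.1, no splicing, and length-scaled score and match thresholds of zero. The termini resemble each other, so retain multimappers and count each once. Accept up to three clipped bases and include them in length.

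List abundant reads by position, strand, length and extra bases. Assign F at both ends of both segments, checking whether the reference already contains the G. Reverse-strand records show it as a trailing C.

The regression value is then 1,000,000 × U ÷ host miRNA reads. Repeat with T, because the inflation is of unknown size and F may include true Dicer products.

Finally, look for a 22-nt peak on both strands. Tally 5′ positions modulo 22 per strand, across each segment and within the terminal 100 nt, ensuring no single sequence explains the register. Compare Dicer-deficient material if available. Without a peak, the variable represents only candidate siRNA-sized reads.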